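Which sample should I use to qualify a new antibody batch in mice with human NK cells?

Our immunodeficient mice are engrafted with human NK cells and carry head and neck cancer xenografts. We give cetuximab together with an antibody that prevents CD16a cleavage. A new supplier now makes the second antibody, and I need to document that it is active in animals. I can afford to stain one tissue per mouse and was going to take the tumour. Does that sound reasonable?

A cell's CD16a signal is the balance of receptor made, internalised and cut off. Your antibody controls only the cutting. Inside tumours, the other processes probably weigh heavily, and NK cells and macrophages can stain lower under a combination that works. You could therefore reject a good batch.

Spend your one sample on blood. Run isotype, cetuximab and combination groups, ideally with blocker alone too, using about 7–10 mice each. Collect anticoagulated blood, lyse the red cells and stain promptly in the cold with a clone confirmed not to compete with the blocker. Gate live human CD45⁺CD3⁻CD56⁺ singlets without using CD16, and exclude myeloid cells. Report the percentage positive against a fluorescence-minus-one control.

Look first for a drop with cetuximab relative to isotype. The batch is supported if the combination then exceeds cetuximab alone.

This pattern comes from limited work in receptor-humanised mice, so pilot it in your engrafted animals with the old batch. If blood is ambiguous, check that the new batch preserves surface CD16a and reduces soluble CD16a after PMA stimulation.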